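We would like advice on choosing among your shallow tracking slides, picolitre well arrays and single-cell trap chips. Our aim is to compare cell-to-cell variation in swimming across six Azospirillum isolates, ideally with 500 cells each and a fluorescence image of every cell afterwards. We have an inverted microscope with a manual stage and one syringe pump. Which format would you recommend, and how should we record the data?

I would choose the picolitre well arrays. They keep each cell in a known position for the fluorescence image, leave some room to swim and need no continuous flow. You can also record many cells per field, which matters with a manual stage. Aim for wells about 30 to 50 µm across and 5 to 10 µm deep, so that cells stay near focus. Walls shorten runs, so treat the results as comparisons between isolates in the same geometry.

Shallow tracking slides are better if natural run lengths and turning matter most, but you will lose cell identity before the fluorescence image. Single-cell traps are better if you need to stain or exchange medium after filming, but they give an activity score rather than a true swimming speed. Tightly trapped cells can also alternate between vigorous motion and long slow spells, which can pass for cell-to-cell variation. If you choose traps, check whether your isolates do this by scoring several minutes in sliding 5 s windows, and separate time spent slow from cells that stay slow.

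Grow all isolates in the same liquid medium to the same exponential stage, handle them gently and precoat the wells with 0.1% BSA. Load about 0.3 cells per well, roughly 3 × 10⁷ cells per mL for 10 pL wells. About 22% will then hold one cell, so 500 cells requires around 2,300 wells, or 3,000 allowing for losses. Use a gas-permeable lid and keep it humid, since Azospirillum responds strongly to oxygen.

Record 30 to 60 s per field at 30 to 50 fps, using 20× phase contrast, a fixed exposure of 5 ms or less and constant temperature. Take the fluorescence image immediately, before moving the stage, with a short exposure to limit blur. Any label should therefore be present before loading. Save uncompressed files named by isolate, day and field, and log the time since loading.

Split each isolate's 500 cells across at least three independent cultures, randomising the order each day. Report the motile fraction separately from the spread of per-cell speeds, and compare the two halves of each video to estimate how much variation is just sampling noise. Pilot your fastest isolate first, checking that cells stay confined and maintain their speed throughout a session.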